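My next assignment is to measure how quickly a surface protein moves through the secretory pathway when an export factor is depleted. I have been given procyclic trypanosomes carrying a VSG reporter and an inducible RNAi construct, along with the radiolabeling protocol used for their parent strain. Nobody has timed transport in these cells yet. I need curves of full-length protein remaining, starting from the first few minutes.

Everything gets divided by the first sample, so I need labeling to be over when I take it. The old protocol trusts dilution to achieve that. Yet certain RNAi lines of this sort keep making radioactive protein for up to thirty minutes in complete medium. Early departures would be hidden, and I'd report slower traffic than the cells really have.

My default, then, is cycloheximide from the first moment of the chase. I'll warm the medium with the drug in it, add nine volumes to the labeled cells, mix, and put the first aliquot straight on ice.

Do I definitely need it? The observations behind this are limited, and dilution works in other procyclics. A short trial will decide: silenced and control cells, with and without inhibitor, harvested at 0, 5, 10, 20 and 30 minutes. I'll explore 10–100 µg/mL for the minimum that keeps intact plus shed VSG from increasing. A level total in untreated cells lets me drop it. Otherwise both arms get it, and I'll inspect the later slopes for any drug effect on transport.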